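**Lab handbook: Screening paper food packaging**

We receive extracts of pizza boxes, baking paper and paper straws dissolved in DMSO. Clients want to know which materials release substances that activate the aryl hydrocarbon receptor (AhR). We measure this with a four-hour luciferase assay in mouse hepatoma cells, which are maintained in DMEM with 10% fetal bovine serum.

1. Plate cells in growth medium a day ahead so that they attach.
2. **Make up doses in warm PBS without calcium or magnesium.** This matters most. Fresh DMEM, however carefully shaded, can raise AhR reporter output a couple of hundredfold and bury weak extracts. Bovine serum dampens this too erratically to be a remedy.
3. Prepare vehicle, non-toxic extract dilutions and a reference agonist at 0.1% DMSO, each with and without 10 µM CH-223191. Inhibition by this antagonist supports AhR involvement.
4. Remove the medium, rinse away its residue with PBS, and dispense 100 µL into triplicate wells of a 96-well plate.
5. After four hours at 37°C, inspect attachment, since this buffer loosens cells. Lyse and read, checking viability on a parallel plate.
6. Express readings as multiples of the average vehicle reading in that fluid.
7. Retest important extracts in pure adult human serum, which also has low background but can reorder the samples. State the fluid in every report.

Mouse cells may show a different background, so compare blanks in medium, PBS and human serum on several days.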